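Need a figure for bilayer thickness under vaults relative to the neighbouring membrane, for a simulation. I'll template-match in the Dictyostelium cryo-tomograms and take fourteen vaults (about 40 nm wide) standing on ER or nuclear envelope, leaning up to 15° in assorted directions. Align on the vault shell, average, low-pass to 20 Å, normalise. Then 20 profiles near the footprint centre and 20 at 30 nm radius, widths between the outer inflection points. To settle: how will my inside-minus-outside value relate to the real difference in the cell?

I need to picture what aligning on the shell does to the membrane. Each vault is brought upright, so its lean becomes a tilt of the bilayer beneath it. Near the footprint centre, those bilayers should cross at roughly the same height, provided the shell-to-membrane distance is consistent. At 30 nm radius, however, a 15° tilt moves the bilayer up or down by as much as 8 nm. Even 5° gives 2.6 nm.

With assorted lean directions, I would roughly expect a height scatter of 2 to 4 nm outside, comparable to the thickness of the bilayer itself. The outer average will therefore be a broad, faint band, possibly lumpy with only fourteen particles, while the centre stays comparatively sharp. Its outer inflection points will largely measure that scatter. Membrane curvature can add to it. By comparison, crossing a bilayer obliquely at 15° adds only 3.5%, or roughly 0.15 nm.

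Could the processing rescue this? Normalising changes contrast without restoring width, and a 20 Å filter adds blur. The twenty profiles in each region all sample the same average, so they could agree well while sharing the bias. A real thickness difference would probably be a few ångströms to about a nanometre, and this artefact could readily exceed it.

I therefore expect inside-minus-outside to be biased negative, plausibly by a nanometre or several, making the membrane under the vault look thinner even if it is uniform. I wouldn't put that value in a simulation. I would measure each particle along the local membrane normal, or extract central and outer patches and align each on its own bilayer before averaging, matching their orientations to the missing wedge. I would then estimate uncertainty across the fourteen vaults. Passing synthetic, uniformly thick membranes with the observed tilts through both procedures would show how much false difference remains.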